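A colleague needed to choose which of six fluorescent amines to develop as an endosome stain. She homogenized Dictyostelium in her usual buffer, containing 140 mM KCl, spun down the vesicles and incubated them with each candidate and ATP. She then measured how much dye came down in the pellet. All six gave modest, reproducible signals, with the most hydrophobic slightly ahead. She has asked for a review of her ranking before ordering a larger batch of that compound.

Weak-base trapping reflects the acidity that vesicles retain after preparation, and Dictyostelium vesicles can lose that acidity and aggregate above around 25 mM monovalent ions. Her ranking may therefore mostly reflect membrane binding. Including ATP afterwards does not guarantee recovery.

She should postpone the order and repeat the isolation with 210 mM sucrose in place of KCl. The remaining ingredients are 20 mM HEPES, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and freshly added dithiothreitol. Tris should supply the adjustment to pH 7.3, keeping sodium and potassium low. She should work quickly in the cold, hold sucrose steady, and add 1 mM ATP and 10 mg/ml bovine serum albumin on resuspension.

A parallel FITC-dextran preparation should confirm an interior roughly one pH unit below the buffer. She can then rank candidates by uptake without nigericin minus uptake with 2 µM nigericin.

Because the salt effect has not appeared consistently across laboratories, she should also check acidity and aggregation in both buffers at equal osmolarity.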